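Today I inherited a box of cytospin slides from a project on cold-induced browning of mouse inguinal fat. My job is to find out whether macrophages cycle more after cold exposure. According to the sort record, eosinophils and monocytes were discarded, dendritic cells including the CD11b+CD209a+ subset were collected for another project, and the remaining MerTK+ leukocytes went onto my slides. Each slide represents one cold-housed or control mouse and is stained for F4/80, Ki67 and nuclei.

Before counting, I want to be sure that a double-positive cell is a macrophage. That assumption is unsafe when F4/80 is the only identity marker in a mixed sample. In cold brown fat, monocyte-derived dendritic cells share the marker and seem to account for much of the cycling, and I would want to check for the same thing in inguinal fat.

The sort record answers this. Those cells went into a different tube before my slides were made, and mine were selected for MerTK. I can read the stain at face value without ordering more antibodies.

I will have someone code the slides, sample fields on a fixed grid and count intact F4/80+ cells. The number with nuclear Ki67 divided by the total gives one value per mouse. I will compare those values between housing groups and give the difference with a confidence interval.

A higher fraction in the cold will mean that a greater share of macrophages is in cycle, and that is how I will report it.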